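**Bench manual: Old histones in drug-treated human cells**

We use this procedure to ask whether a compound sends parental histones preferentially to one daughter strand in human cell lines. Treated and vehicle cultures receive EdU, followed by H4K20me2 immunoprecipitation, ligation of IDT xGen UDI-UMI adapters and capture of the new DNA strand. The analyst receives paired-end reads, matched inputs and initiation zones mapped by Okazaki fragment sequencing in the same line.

These SCAR-seq reads arise from single nascent strands, and library construction determines which way they map. With xGen UDI-UMI adapters, the complement is reportedly sequenced, so a nascent forward fragment appears as a reverse read.

1. **Count forward (F) and reverse (R) signal by read 1,** because using read 2 reverses orientation.
2. **Normalise, smooth, subtract stranded input, zero any negatives and remove sparse windows.** This limits background and noise. Settings borrowed from mouse stem cells may need adjusting.
3. **Use (R − F)/(R + F), unless the strands were swapped upstream.** The familiar (F − R)/(F + R) would give a convincing curve of the right size while assigning the drug's effect to the wrong strand.
4. **Average around initiation zones.** Forks diverge there, so negative scores to the left and positive scores to the right mean leading bias.
5. **Include an identically prepared reference,** such as mouse MCM2-2A cells, whose H4K20me2 favours the leading strand. Only a note citing the manufacturer supports the inversion, so reverse your sign if the reference comes out lagging.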